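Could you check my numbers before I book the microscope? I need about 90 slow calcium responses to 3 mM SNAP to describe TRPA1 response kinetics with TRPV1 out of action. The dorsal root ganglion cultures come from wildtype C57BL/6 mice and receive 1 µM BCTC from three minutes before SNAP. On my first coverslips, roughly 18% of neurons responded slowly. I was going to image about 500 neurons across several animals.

Your estimate is sound. The case to worry about is genetic deletion of TRPV1, which can nearly erase slow SNAP responses even while mustard oil still works. That effect has thin support, varies with lab and agonist, and would need its own pilot if you ever used knockouts. Your neurons are wildtype and have working TRPV1 until minutes before the stimulus. Such brief blockade largely spares TRPA1 responses, so go ahead with the usual calculation.

Divide the responders you need by your observed rate: 90/0.18 gives 500 neurons. Add a margin for sampling variation and unusable traces, and spread the recordings across animals as planned.

Apply SNAP for five minutes with BCTC present. Put your threshold at the first trough after the background peak in the fold-change histogram, and count onsets later than about one minute as slow, checking that boundary against your traces. Record amplitude along with timing. Confirm TRPA1 involvement on a few coverslips with 100 µM AP-18, and check that your response rate holds in the next preparation.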